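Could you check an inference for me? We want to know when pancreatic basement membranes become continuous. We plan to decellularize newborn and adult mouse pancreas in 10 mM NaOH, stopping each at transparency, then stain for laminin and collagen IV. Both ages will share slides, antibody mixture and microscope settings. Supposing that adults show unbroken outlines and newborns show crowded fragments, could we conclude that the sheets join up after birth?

Variation between staining runs would be a reviewer's first objection, and your shared slides and settings answer it.

My difficulty is that both groups pass through a destructive preparation which they may not tolerate equally. When a method removes internal support, the weaker specimen deforms more, and that damage can pass for a difference that existed in life.

Here the support is the cells, and the weaker specimen is probably the newborn matrix. It collapses even in brief, dilute NaOH, and its basement membranes become discontinuous although their proteins remain. Mature tissue is much less vulnerable. You could therefore get exactly your proposed result even if the sheets were complete at birth, so it would not establish your conclusion.

Newborn matrix has to be secured before its cells are removed. Immediately after dissection, agitate the tissue in fresh 5 mM EDC, a carbodiimide crosslinker, in 0.1 M MES at pH 4.7, for 5 minutes at room temperature. Rinse thoroughly before any solvent or lysis step. This preserves lobules and basement membranes while still letting you extract the cells. At each age, compare scaffolds made with and without EDC against native sections. Attribute gaps found only in scaffolds to processing, and count them as developmental only if the native newborn tissue has them too.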